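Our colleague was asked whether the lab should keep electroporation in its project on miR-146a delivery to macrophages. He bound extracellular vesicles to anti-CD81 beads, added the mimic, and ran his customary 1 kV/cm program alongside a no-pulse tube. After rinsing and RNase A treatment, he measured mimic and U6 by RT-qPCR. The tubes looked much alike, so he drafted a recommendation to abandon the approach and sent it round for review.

Block the beads before they touch the mimic, and repeat the experiment before deciding. Suspend the washed vesicle-bearing beads in half the final volume of electroporation buffer, add poly(A) carrier RNA to 25 µg/mL, and wait 5 minutes at room temperature. Without removing it, top up the buffer and add mimic to 10 ng/µL.

The draft assumes that whatever survives RNase is inside vesicles. However, unblocked beads retain mimic through cleanup, often enough to make both tubes look alike despite real loading. Blocking exposes that difference without increasing uptake.

The repeat should also include 3 kV/cm, which can outperform 1 kV/cm. That takes 600 V across 0.2 cm, with short pulses and a buffer-only arcing check. Keep blocking, cleanup and storage identical across fields. For each RNA, raise its per-cycle amplification factor to the power of unpulsed Ct minus pulsed Ct, then divide the mimic result by the U6 result.

This recipe comes from a single system, so add an unblocked no-pulse tube to confirm that background falls. Delivery to macrophages will need separate evidence.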